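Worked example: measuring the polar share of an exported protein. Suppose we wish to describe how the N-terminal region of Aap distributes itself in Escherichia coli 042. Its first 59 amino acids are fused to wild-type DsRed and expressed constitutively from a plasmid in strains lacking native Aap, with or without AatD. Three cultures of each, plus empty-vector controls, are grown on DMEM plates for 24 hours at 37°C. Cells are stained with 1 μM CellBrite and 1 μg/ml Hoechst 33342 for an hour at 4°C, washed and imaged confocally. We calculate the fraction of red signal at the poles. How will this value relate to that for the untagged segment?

Your fusion differs from the untagged segment in more than being visible. Wild-type DsRed is an obligate tetramer that tends to aggregate, so it joins four copies of the Aap segment and can gather them into larger deposits. In E. coli, cytoplasmic aggregates are pushed towards the poles by the nucleoid. Constitutive plasmid expression for 24 hours gives ample opportunity for this, and DsRed is much larger than the segment it reports on.

The signal also samples the protein unevenly. DsRed takes many hours to turn red, favouring old material, which accumulates at old poles. Molecules that fail to fold after export, or are shed and washed away, go uncounted.

Neither comparison cancels these effects. Empty vector measures only background, while both AatD backgrounds carry the same tag, and any change in export could itself change how much aggregates.

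I would expect your value to overestimate the untagged segment's polar share, possibly showing strong poles where there is no real preference. The size of the error needs testing. Use a monomeric tag that folds in the periplasm, such as mCherry, at low expression, alongside a version with an unrelated signal peptide, and confirm the pattern by immunostaining the segment with a small epitope tag.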